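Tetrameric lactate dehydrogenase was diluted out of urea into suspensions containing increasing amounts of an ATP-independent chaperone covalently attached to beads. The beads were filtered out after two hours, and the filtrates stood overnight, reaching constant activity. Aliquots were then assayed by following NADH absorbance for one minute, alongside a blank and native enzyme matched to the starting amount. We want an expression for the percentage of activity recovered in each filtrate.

An assay's slope is proportional to the assembled enzyme present at that moment: v(t) = b + kE(t), where b is the blank slope and k is a constant. When chaperone enters the cuvette holding nearly folded subunits, assembly is delayed and E rises, so yield requires the steepest linear segment after the lag.

Here, the chaperone left with the beads, and assembly finished overnight. E is therefore constant, and ordinary initial rates are correct. Subtracting b and dividing by the native control cancels k, giving yield (%) = 100 × (initial sample slope − b)/(initial native slope − b).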